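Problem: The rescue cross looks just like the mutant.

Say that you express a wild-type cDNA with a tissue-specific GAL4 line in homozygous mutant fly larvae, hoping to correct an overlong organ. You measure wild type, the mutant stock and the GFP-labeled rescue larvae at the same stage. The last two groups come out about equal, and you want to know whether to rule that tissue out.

Most people would first try a stronger UAS line or a warmer incubator. Neither addresses the gap in this comparison, which is that the rescue larvae inherited a driver chromosome along with the cDNA. Such a chromosome can worsen a mutant phenotype by itself, and a real improvement can then be canceled out. Whether yours does so has to be measured.

1. Breed homozygous mutants with one copy of that driver chromosome and the same GFP reporter, but no cDNA.
2. Stage and image them alongside the rescue larvae and wild type, leaving out animals with Tubby balancers.
3. Call the three mean lengths D, R and W, respectively. Report D − R with its confidence interval, and the fraction rescued as (D − R)/(D − W).
4. Include mutants carrying only the cDNA transgene to reveal leaky expression.

If R falls clearly below D, the transgene is having an effect, though a partial one may only undo what the driver added. In that case, keep the tissue on your list and test it with a second driver.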